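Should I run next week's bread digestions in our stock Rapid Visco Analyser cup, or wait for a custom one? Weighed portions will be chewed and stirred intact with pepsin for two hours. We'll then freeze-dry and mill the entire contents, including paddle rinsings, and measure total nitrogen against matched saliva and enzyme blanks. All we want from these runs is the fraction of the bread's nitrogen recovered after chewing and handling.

Most people would query the nitrogen added by saliva and pepsin, but your blanks account for it.

I did wonder about putting an unbroken lump in a smooth vessel, where it can follow the paddle without dispersing, probably because there is no stationary obstacle. That spoils measurements that depend on breakup. For viscosity, you would keep the standard paddle and add three thin vertical baffles to leave a gap of about 1 mm.

Your bolus may well ride round too. But you are collecting and milling everything, and total nitrogen is the same whether the protein has dispersed or is still inside the lump. Poor mixing therefore can't change your answer. Use the stock cup next week, just as planned.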